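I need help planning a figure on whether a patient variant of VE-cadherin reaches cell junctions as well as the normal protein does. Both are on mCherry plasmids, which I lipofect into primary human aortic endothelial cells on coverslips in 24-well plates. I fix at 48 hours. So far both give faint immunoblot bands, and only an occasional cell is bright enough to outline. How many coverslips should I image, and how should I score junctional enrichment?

What stands out is that both constructs, including the normal one, are faint in primary endothelium. These cells probably detect plasmid through cGAS–STING and suppress its expression through TBK1/IKKε. More coverslips would only give you more rare, possibly unrepresentative cells, so fix expression before deciding on numbers. Extra DNA is unreliable, and overnight complexes can destroy the monolayer you need.

1. Seed about 40,000 cells per well to reach 80–90% confluence the next day. Use fully supplemented medium throughout.
2. For each well, mix 100 ng plasmid (2.5 µg per million cells) and 0.2 µL P3000 in 50 µL Opti-MEM. Combine this with 0.75 µL Lipofectamine 3000 in another 50 µL, and wait 10 minutes.
3. Add the TBK1/IKKε inhibitor MRT67307 to a final 5 µM, followed at once by the complexes.
4. Rinse at 4 hours, or sooner if the cells look stressed. **Refeed with medium that also contains 5 µM MRT67307.** Pretreatment, or covering only those first hours, does not work.
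5. At about 24 hours, wash and change to drug-free medium.
6. Fix at about 48 hours. Expression lasts through this day of washout.

Expect roughly four to five times as much protein. That figure rests mainly on bulk blots and does not tell you how many cells will be positive. Run a pilot, blot it against an inhibitor-free transfection, and count red cells to set your coverslip number. With a new donor, try zero to 5 µM inhibitor at 100 and 200 ng, and take the lowest adequate doses that leave cells healthy.

Treat both constructs and an empty vector identically. Confirm that the normal protein sits at junctions and responds to a familiar stimulus such as thrombin. Then score the junction-to-cytoplasm intensity ratio blind, comparing cells of similar total brightness across independent transfections.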